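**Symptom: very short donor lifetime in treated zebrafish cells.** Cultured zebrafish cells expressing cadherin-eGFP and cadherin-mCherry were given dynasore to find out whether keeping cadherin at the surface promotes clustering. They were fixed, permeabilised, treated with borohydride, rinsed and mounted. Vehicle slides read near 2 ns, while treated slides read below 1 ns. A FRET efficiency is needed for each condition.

**Likely cause.** Dynasore fluoresces in green and red, can survive all these processing steps, and can spread through the mountant. Its fast decay resembles strong FRET. A treated donor-only reference cannot reliably cancel it, because the drug's share of the light changes with expression and quenching.

**Test.** Take cell-free, untransfected and donor-only coverslips through to mounting, with drug or vehicle. View both channels at the experimental settings and delay, without masking or subtraction. Look for glow between cells or a shortened donor-only lifetime.

Divide drug-dependent counts in untransfected cells by total counts in expressing cells to get f. The false efficiency is roughly f(1 − τdrug/τcell), using the drug blank and vehicle donor-only lifetimes. It must be well below your expected effect.

**Cross-check.** Under polarised donor excitation, real FRET lowers acceptor-channel anisotropy. A rise suggests immobilised dye.

**Remedy.** Switch to dynamin knockdown or an inhibitor that passes these blanks. Extra washing is unproven, so accept it only if it restores the vehicle donor-only lifetime. Where drug light dominates, report FRET as unmeasurable.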